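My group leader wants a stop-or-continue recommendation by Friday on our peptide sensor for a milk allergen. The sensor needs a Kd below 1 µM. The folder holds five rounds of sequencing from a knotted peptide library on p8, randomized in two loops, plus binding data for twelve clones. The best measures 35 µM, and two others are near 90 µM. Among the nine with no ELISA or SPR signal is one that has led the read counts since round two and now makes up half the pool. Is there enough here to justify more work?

It is tempting to judge the project by how far a 35 µM peptide might improve. But starting affinity need not predict final affinity, and I may be overlooking the better parent. Even our positives are barely measurable. The clone that took over so early could bind well enough for avid p8 particles to survive washing while falling below both assays' limits. I'll recommend continuing with it and the 35 µM hit, recording it as an enriched, provisional parent whose binding is unproven.

It might simply propagate well, and support for this kind of rescue is limited, so I want early checkpoints. I'll vary its phage input to look for a readable signal and see whether the confirmed peptide suppresses it. Suppression would argue for overlapping sites, though failure would not rule out a different site.

Next comes a map that needs no Kd. I'll put NNK at each non-cysteine position in turn across the whole scaffold, combine the variants, and run about two rounds with and without allergen. From each substitution's starting frequency F0 and final frequency F1, I'll calculate (F1−F0)/(1−F0) if it rises and (F1−F0)/F0 if it falls. Residues that resist change may hold the fold or touch the target. Favored substitutions in the unrandomized loops hint at contacts to develop. If omitting allergen alters neither recovery nor preferences, this candidate is finished.

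If it survives, the essential move is to leave its two selected loops alone and completely randomize the others, one loop per library, still on p8. Going monovalent now could lose the binders and make us cancel a viable project.

Afterward, I'll try ten or so improved clones on p3. Any exceeding twice the ELISA background will seed p3 libraries, with full randomization of promising secondary loops and soft randomization of the original pair (70:10:10:10 bases, roughly half the residues changed). No signal means more p8 work or another parent.

The final decision should rest on SPR of several synthesized, folded descendants, because clones that look alike by ELISA may differ enormously in Kd.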